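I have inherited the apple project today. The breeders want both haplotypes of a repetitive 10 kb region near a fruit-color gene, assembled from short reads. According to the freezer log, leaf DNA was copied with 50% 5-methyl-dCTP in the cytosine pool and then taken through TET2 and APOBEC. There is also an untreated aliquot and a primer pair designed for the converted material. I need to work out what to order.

My first instinct is to buy regular dNTPs, since the labeling is finished. But these are long, enzymatically deaminated templates, and regular PCR could consume them without giving a full-length band. I need more 5-methyl-dCTP, because having it in the amplification itself can rescue that failure. Base pairing stays the same, so I lose no labels.

I will make the cytosine pool 100 µM methylated and 100 µM unmethylated, against 200 µM for each remaining nucleotide. That means ordering separate stocks and a long-range polymerase able to read uracil and use the modified triphosphate. I will start with 13-minute extensions at 67 °C.

Will it carry over to apple? The support comes only from human DNA and is qualitative, so I want an additive-free control, with gel samples at 15, 22 and 30 cycles.

Later I will look for roughly half the cytosines converted and at least ten templates per haplotype, each covered 100-fold. The untreated aliquot will supply the original bases. I should also label the product as methylated, in case anyone tries digesting or cloning it.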